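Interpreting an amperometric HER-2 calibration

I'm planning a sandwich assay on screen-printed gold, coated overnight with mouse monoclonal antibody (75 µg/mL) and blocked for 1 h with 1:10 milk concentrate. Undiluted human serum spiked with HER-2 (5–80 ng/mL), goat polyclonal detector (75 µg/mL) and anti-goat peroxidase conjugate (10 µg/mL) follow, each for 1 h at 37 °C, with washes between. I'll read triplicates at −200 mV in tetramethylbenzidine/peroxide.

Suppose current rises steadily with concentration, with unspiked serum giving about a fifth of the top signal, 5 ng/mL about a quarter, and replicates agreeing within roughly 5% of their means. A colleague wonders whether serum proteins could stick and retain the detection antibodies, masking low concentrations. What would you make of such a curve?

Your colleague's mechanism is possible, since adsorbed serum proteins could retain detector or conjugate. The anti-goat antibody could also recognise bovine IgG from the milk. But your blank and standards share the same block, reagents and, I assume, serum, so this background should be common to all of them. Nanograms of added HER-2 will hardly change fouling by tens of milligrams of protein per millilitre.

To mask low concentrations, that background would have to swamp the increment with noise or use up the response range. With the top signal set to 100, your blank is about 20 ± 1 and 5 ng/mL about 25 ± 1.25. That gap is roughly four to five times the scatter, and it is just what a straight line from 20 to 100 predicts. There is no sign of a flattened low end.

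What does not cancel when you move to other samples is the serum's own HER-2, typically around 10 ng/mL as a rough figure. Your blank is equivalent to about 20 ng/mL on this slope, so an appreciable part could be real analyte. Subtracting it is valid for measuring additions, but would underestimate a patient's total concentration.

I would read this as a working calibration for added HER-2, with 5 ng/mL distinguishable from unspiked serum and no meaningful masking. Treating the scatter as a standard deviation gives a rough detection limit of 3 ng/mL added. Label the axis accordingly, and establish the native level or use depleted serum before reporting absolute concentrations.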